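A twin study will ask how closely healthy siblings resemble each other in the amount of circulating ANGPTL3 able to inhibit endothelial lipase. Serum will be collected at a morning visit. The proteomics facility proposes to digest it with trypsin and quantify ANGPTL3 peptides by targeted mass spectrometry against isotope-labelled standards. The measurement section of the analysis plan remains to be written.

**Rationale.** Digestion erases the difference between monomers and trimers, so peptide measurements give total protein. Full-length monomer predominates in healthy human serum, yet inhibition in vitro requires trimers. Peptide totals are therefore likely to overstate the inhibitory pool considerably.

**Primary measurement.** Undigested fasting serum will be assayed on streptavidin Meso Scale Discovery plates with biotinylated 1G12 for capture and ruthenium-labelled 1G12 for detection. Using one monoclonal twice favours molecules bearing several copies of its epitope. Verified trimer will serve as the calibrator.

**Companion measurement.** ANGPTL3/8, a comparably potent inhibitor, will have its own assay.

**Reagent changes.** Any replacement clone will be tested on size-fractionated serum spiked separately with wild-type trimer and L124A monomer. Acceptance requires both spikes to raise total ANGPTL3 in distinct peaks, with only wild type clearly raising the trimer signal.

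**Analysis.** The excess of total over trimer is established for one total immunoassay, so we will measure it afresh for mass spectrometry, using unspiked samples and a shared trimer calibrator. Within-pair correlations will be calculated for trimer and ANGPTL3/8, with peptide totals as a secondary outcome.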